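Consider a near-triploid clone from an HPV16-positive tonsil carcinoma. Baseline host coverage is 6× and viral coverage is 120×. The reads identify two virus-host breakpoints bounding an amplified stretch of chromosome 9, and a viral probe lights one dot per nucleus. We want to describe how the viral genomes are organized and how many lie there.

Each copy per cell contributes 6/3 = 2× coverage, so there are 120/2 = 60 viral genomes altogether. A junction repeated twenty times in a virus-host array receives about 40×. Each end of a purely viral array receives only 2×, however long the array is, and may never be called. Thus 60 is only a ceiling for the mapped array. A lone dot can contain adjacent arrays, and even matching flank amplification would leave room for a second one.

We need a signal that grows with each arrangement's length. Digestion at one viral site provides it, because every head-to-tail repeat releases a 7.9 kb fragment and every alternating repeat releases host-containing DNA of predictable size. On a virus-probed Southern blot, it follows that:

Alternating copies ≈ 60 × junction-band signal / total signal.

Include a noncutter digest, because episomes also yield 7.9 kb fragments.

The same reasoning predicts two patterns in fiber-FISH with distinct viral and flanking colors: alternating signals and unbroken viral tracts. Sort around a hundred virus-bearing fibers, whichever pattern they show. The longest alternating runs should approach the calculated number at the same passage.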